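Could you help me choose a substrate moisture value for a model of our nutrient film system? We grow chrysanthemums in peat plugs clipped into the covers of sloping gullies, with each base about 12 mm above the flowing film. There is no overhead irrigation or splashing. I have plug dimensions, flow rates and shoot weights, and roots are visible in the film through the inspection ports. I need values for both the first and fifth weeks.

Most people would enter one low value, since the plugs never touch the film. That can be wrong by 40 percentage points or more. Surface tension draws wet roots together into a wick, and as few as three spanning your gap can keep a plug above 70% water by volume. A flowing film can feed that wick just as a tank does.

Start by looking through the ports, because lifting plugs can create bundles. Score each as having no roots in the film, separate roots, or a continuous wet bundle. Do this in both weeks, since a dry plug may become very wet once connected.

Provisionally use 70% or more for bundled plugs, and expect unconnected ones to dry, possibly below 30%. Leave the separate-root class unassigned until measured. Then oven-dry samples from each class and calculate 100 × grams lost / plug volume in cubic centimetres. Give your model each class's moisture and frequency.

These guide values rest on sparse observations. Check the cause by separating a few bundles and seeing whether those plugs dry relative to untouched neighbours.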